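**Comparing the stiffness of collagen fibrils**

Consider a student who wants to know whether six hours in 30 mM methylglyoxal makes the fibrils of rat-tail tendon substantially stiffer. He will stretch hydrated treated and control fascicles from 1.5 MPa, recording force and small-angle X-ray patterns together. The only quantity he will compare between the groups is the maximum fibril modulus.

The conventional calculation serves him well. He should estimate fibril stress by dividing tissue stress by the fibril area fraction, about 0.74 for this tendon. He then plots it against fibril strain, (D − D₀)/D₀, where D₀ is the period at pre-stress, and takes the greatest slope.

This treatment does shorten D₀ by approximately 1 nm. That matters when the question is how far fibrils stretch, because 1 nm is a large share of the 2–3 nm that an untreated period gains before yield. Higher strain may then reflect a shorter beginning as readily as a longer end.

A modulus, however, is a slope. It equals D₀ multiplied by the slope of fibril stress against D, so the starting period enters only as a scale factor. Changing a period of about 67 nm by 1 nm rescales the modulus by about 1.5%, far too little to create or conceal substantial stiffening. He should therefore calculate one maximum modulus per fascicle from ordinary strain and compare the groups directly.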